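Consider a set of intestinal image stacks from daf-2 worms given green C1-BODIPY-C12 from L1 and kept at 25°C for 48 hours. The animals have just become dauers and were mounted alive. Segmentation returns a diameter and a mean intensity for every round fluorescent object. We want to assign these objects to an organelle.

Most people would first sort by intensity, calling bright objects gut granules and dim ones lipid droplets. To see what that assumes, write the signal above background as:

Image = droplet signal + gut granule signal.

Each term depends on how much of that compartment exists and how strongly it is labelled. Neither quantity has to stay constant through development, so brightness cannot establish identity. Granules are brightest in late non-dauer larvae, but droplets supply most bright structures in newly formed daf-2 dauers. Triglyceride stockpiling before dauer might explain this, although that mechanism is untested.

One image cannot separate two unknown terms, so remove one. A glo-4 mutation eliminates gut granules, giving approximately:

Image in daf-2; glo-4 = droplet signal.

Match stage, dye and acquisition settings, since each affects the signal. A persisting pattern then implies that granules contribute little, and the bright objects belong in the droplet analysis. A lost pattern suggests granules, so measure droplets by fixed staining. This reasoning is qualitative and holds only for the stage tested.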